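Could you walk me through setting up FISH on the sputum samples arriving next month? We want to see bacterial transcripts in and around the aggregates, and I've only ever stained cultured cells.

I'd use HCR RNA-FISH on fixed cryosections. Sections preserve the aggregates, and amplification lifts transcripts above sputum's considerable autofluorescence. Order probes now, ideally 20 or more pairs per transcript, plus a species-specific 16S set on a different amplifier. Give your weakest target Alexa 647, since green has the worst background.

Agree containment with your biosafety officer, particularly for unfixed material or if TB is possible, and arrange fixation at the clinic, because bacterial mRNA changes within minutes. Then start with this, using RNase-free solutions:

- Pick dense plugs out of the saliva and fix in at least ten volumes of 4% PFA overnight at 4°C. Avoid DTT and vortexing, which disrupt the structure.
- Wash in PBS, equilibrate in 30% sucrose, freeze in OCT and cut 10 to 20 µm sections onto charged slides. Store at minus 80°C.
- Permeabilise in 70% ethanol for an hour, then try 1 mg/ml lysozyme for 15 to 30 minutes at 37°C. Add lysostaphin for staphylococci.
- Hybridise overnight at 37°C and wash following the supplier's protocol.
- Heat the hairpins separately to 95°C for 90 seconds, cool for 30 minutes in the dark, and amplify overnight at room temperature.
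- Counterstain with DAPI, mount in antifade and take confocal stacks at fixed settings.

If you want P. aeruginosa transcripts outside cells, extracellular DNA can shield them from probes, giving false negatives. Keep some plugs unfixed and, before hybridising, try 0, 0.02, 0.05 and 0.1 mg/ml DNase I in Mg/Ca buffer for 30 minutes at 37°C. Choose the lowest dose giving clear signal on continuous TOTO-1-stained fibres, since too much dissolves sputum. Digest scrambled-probe controls identically. This suits smiFISH, so pilot it before relying on it with HCR, fixed sections or other species.

Include no-probe and RNase-treated sections, plus a housekeeping transcript to show that aggregate centres are accessible. DNA-bound RNA may survive RNase A. For cellular transcripts, expect to measure intensity within the 16S outline rather than count dots, and use 16S to find bacteria, as neutrophil DNA will dominate DAPI.

For intact 3D aggregates, MiPACT-HCR adds hydrogel embedding and clearing, but takes considerably longer. For identity alone, ordinary 16S FISH is cheaper.

Before the samples arrive, validate the probes on induced and uninduced or knockout cultures, then rehearse with those cells spiked into spare or artificial sputum.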